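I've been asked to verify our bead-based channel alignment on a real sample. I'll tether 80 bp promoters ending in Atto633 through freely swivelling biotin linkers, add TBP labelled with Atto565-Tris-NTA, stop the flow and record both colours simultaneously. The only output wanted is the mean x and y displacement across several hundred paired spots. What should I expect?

Stage drift comes to mind first, but simultaneous recording means that it moves both colours together.

More interesting is that both partners wear labels, and labels can make or break molecular contacts. Fluorescent proteins inserted into a hinged sensor protein's loops can spoil it, probably by upsetting folding or closure. My own pair is reported to stick together, so some apparent TBP binding may really be label held by Atto633. If I wanted occupancy or lifetimes, I'd cut that dye off after mapping, as bleaching would leave its remains.

But I only want positions. Whether the label is held through the promoter or by the end dye, it sits on the same short tether. Any small separation has no preferred direction and averages away, so either kind of event serves.

I expect mean displacements of zero, within error, if the alignment is good. A consistent shift would indicate misregistration. I'll leave the dye on, pair the spots and average as usual.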